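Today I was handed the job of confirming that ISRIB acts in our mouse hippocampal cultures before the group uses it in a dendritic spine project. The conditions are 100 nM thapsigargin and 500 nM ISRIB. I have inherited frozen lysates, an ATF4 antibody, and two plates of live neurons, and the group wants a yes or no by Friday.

ATF4 alone could give me a false no. Rat cortical neurons can keep ATF4 under ISRIB while translation partly recovers. Reports are few and conflicting, so I must check both outputs in our cells. I'll measure homopropargylglycine incorporation in MAP2-positive neurons, with a cycloheximide control, alongside nuclear ATF4. For each, I'll calculate (stressed − stressed with ISRIB)/(stressed − vehicle). HEK293 cells will test my stock, and a PERK inhibitor will show whether neuronal ATF4 can fall. If translation rebounds, my answer is yes, even with ATF4 still high.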